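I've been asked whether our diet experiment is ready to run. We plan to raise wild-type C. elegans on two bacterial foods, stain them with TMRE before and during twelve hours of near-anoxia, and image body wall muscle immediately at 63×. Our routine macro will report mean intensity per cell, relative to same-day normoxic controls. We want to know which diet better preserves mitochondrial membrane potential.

The macro credits all the light in a cell to one source, although we're applying a stress that can change what the cell contains. If a treatment creates something else that takes up a stain, an average can hold steady while the signal of interest falls.

That applies here. Severe hypoxia produces mitochondrial protein aggregates, even in wild-type muscle, and TMRE stains them as bright puncta. Nobody knows what it binds there, so I can't read that light as potential. I expect the hypoxic means to err upward, and the diet that allows more aggregation could look the more protective.

So the plan isn't ready until the puncta are excluded and counted separately. I'll take unsaturated stacks, subtract background from unstained worms, and outline mitochondria generously in single slices. I'll tune a spot detector against blinded annotations, fix its settings for all groups, and remove each spot with a margin of one optical resolution width. Each worm gets a median of the remaining pixels, a puncta count and an excluded area fraction. Since the correction needs validating, I'll compare the diets with and without it, and check that FCCP collapses the retained signal.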